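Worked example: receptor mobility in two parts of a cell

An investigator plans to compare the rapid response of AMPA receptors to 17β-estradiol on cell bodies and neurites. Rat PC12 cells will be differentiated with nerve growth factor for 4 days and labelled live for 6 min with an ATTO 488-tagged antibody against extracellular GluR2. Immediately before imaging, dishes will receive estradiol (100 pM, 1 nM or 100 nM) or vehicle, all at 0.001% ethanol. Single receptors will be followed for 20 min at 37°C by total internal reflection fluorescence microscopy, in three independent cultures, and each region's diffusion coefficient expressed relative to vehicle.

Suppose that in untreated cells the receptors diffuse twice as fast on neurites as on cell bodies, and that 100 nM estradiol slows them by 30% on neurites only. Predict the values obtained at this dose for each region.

If your numbers came out wrong despite normal-looking controls, one suspect would be the ethanol, since every dish contains it and the vehicle cannot reveal its own effect. But 0.001% is only about 0.17 mM, roughly a hundredth of the concentrations usually needed to disturb membranes or signalling appreciably. It is also matched across dishes, so it would have to change the response to estradiol itself to distort the ratios. That is very unlikely.

Another suspect would be antibody stuck to the substrate, which could add stationary spots beneath thin neurites and dilute the apparent slowing in a way the vehicle would not flag. This would need to make up a substantial share of the tracks, and nothing here suggests that after a brief labelling, with tracking confined to cell outlines.

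You should therefore obtain about 1.0 (100% of vehicle) on cell bodies and 0.70 (70% of vehicle) on neurites at 100 nM. The twofold baseline difference cancels because each region is divided by its own vehicle value. In absolute terms, if cell body receptors diffuse at D, neurite receptors fall from 2D to 1.4D, so they remain the faster population despite their lower normalised value.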